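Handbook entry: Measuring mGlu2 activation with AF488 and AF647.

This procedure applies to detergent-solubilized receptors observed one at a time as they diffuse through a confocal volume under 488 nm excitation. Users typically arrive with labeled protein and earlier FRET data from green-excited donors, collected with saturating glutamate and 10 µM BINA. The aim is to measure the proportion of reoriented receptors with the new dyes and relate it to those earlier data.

1. Lower BINA from 10 µM to 1 µM. This step matters most, because BINA contributes fluorescent background at 488 nm even though it is acceptable near 532 nm. Free ligand vastly outnumbers receptor, so weak emission can bury bursts. With saturating glutamate, 1 µM leaves them distinguishable and still supports full reorientation.

2. Make the BINA stock ten times more dilute and add the customary volume. The solvent content then matches the earlier series.

3. Use 30 to 100 pM receptor and 10 mM glutamate in pH 7.4 buffered saline containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Other detergents, agonists or variants may change the dose needed and require a fresh saturation check.

4. Read protein-free buffer with and without BINA at the measurement power. The background is known only qualitatively from a single setup, so find its size on ours. It must lie well below the search threshold, roughly 1 divided by the maximum interphoton time, or about 6 kHz for 0.16 ms.

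5. Collect bursts, then subtract background rate × burst duration from the raw counts, separately for each channel and ligand condition. Residual donor background pushes FRET down and stoichiometry up. This correction cannot replace step 1, since it applies only to bursts that were found.

6. Compare active fractions at 1 and 10 µM on a green-excited reorientation sensor, because 1 µM is not a proven optimum. Agreement supports saturation. Avoid a closure sensor, since saturating glutamate already closes most domains and would conceal an inadequate dose. If no dose is both saturating and dim enough, return to a redder donor.

7. Relate old and new data through state populations, and state the dose for each. Raw efficiencies depend on the dye pair.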